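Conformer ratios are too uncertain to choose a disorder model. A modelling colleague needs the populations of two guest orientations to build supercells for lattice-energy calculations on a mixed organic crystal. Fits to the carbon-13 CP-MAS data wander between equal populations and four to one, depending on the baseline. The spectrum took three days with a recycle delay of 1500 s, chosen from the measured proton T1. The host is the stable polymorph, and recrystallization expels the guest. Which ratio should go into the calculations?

Ball-mill a portion dry with 1.6 mol% anhydrous CuCl2 for 30 minutes at 30 Hz, and reacquire the spectrum before supplying any ratio. The salt mass equals the sample mass × (134.45/M) × 0.016/0.984, where M is the mean molar mass.

Three days currently buys fewer than 200 scans, and refitting cannot recover information lost in noise. Even as a dry additive, paramagnetic copper can shorten proton T1 from over 1000 s to roughly 1 s, allowing tens of thousands of scans overnight.

Compare the powder diffraction pattern with that of reserved starting material. Extra phases, a halo or displaced peaks mean that the sample no longer represents the crystal being modelled, so start again with milder milling. Otherwise, determine T1 by saturation recovery, recycle at 1.3 × T1 and fit the guest peaks.

Experience with this treatment is narrow, and matching patterns do not prove that the populations survived. Seek an independent value, such as occupancies from an undoped single crystal, and have the supercells cover any disagreement.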